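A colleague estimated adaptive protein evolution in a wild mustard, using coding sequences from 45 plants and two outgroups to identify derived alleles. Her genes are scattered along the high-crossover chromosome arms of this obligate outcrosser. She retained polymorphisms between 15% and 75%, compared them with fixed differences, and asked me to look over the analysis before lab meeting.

Her window is reasonable. The upper cutoff causes trouble in non-recombining sequence, where sweeps haul weakly deleterious mutations to fixation and the commonest variants hold the evidence. Removing those variants then exaggerates adaptation. Her genes, however, recombine freely, so a favoured allele readily separates from harmful neighbours.

She should proceed with a = kA − kS × PA/(PS + 1), taking kA and kS as non-synonymous and synonymous fixed differences, and PA and PS as the matching polymorphism counts at 15–75%. I told her to present it as planned, with the counts alongside.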